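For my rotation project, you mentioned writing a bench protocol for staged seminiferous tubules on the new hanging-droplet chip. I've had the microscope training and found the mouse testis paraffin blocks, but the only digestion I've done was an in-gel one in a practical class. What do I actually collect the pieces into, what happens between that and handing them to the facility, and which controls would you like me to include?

You collect straight into a droplet on the chip. As a starting protocol, use 15 µL of plain 25 mM TEAB buffer and finish collecting within 40 minutes, as it evaporates. Leave out the usual detergent, DDM, which can destabilise hanging drops and lower protein identifications. Cut 10 µm sections onto PEN membrane slides, dewax and lightly stain with haematoxylin, using an adjacent PAS-stained section for staging. Pool two stage-matched tubule cross-sections per droplet, roughly 60,000 µm², photographing each and checking that it landed. If the chip won't fit the collector, use low-binding tube caps.

Invert the chip over a prechilled 96-well plate and heat on a 90 °C block, lid off, for 40 minutes to reverse crosslinks. Rehearse with buffer first, since drying is the main risk, and heat in capped tubes (with 0.1% DDM) if the drops shrink badly. Cool, restore to about 13 µL with water, add 20 ng trypsin/Lys-C in 2 µL, and incubate inverted over the plate for an hour at 37 °C. Unlike in-gel digestion, there are no washes.

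Transfer to low-binding vials, acidify to 1% formic acid and freeze. Tell the facility about the membrane fragments and any DDM, and agree who will desalt the samples.

Please include a buffer blank, an equal area of empty membrane, and a bulk testis extract digested with every batch. Start with five replicates of one easy stage group, VII to VIII, before comparing stages across at least three mice. Omitting DDM may not help in every lab or tissue, so check five matched droplets with 0.02% alongside. Wear gloves and keep the chip covered to limit keratin.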